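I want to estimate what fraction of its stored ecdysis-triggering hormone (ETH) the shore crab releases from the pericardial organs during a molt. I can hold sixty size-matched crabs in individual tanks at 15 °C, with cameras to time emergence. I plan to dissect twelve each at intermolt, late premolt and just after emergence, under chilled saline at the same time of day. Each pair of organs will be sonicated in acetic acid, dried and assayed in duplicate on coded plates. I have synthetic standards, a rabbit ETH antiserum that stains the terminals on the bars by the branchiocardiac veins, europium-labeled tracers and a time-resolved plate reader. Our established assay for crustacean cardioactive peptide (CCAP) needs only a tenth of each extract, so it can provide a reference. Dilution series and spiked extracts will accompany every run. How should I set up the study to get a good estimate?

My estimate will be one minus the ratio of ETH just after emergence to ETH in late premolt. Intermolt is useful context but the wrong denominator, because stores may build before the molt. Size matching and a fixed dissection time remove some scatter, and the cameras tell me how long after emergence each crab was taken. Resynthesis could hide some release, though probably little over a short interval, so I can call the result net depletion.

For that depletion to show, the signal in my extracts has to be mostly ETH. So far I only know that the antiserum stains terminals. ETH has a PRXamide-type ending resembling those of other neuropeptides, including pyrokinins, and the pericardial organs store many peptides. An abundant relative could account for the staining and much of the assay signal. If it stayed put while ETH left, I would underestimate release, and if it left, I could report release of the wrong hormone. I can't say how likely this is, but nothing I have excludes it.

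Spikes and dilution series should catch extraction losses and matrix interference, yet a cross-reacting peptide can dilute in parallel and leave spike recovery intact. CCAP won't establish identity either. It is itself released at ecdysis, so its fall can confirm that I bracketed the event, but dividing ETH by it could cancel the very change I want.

An HPLC run on pooled spare organs, compared with synthetic ETH, will address identity. What else could lower the ETH in a tube without any being secreted? Anything I leave in the crab will count as released. The stained terminals sit on the bars by the veins, so one small tear could remove much of the store. If soft, newly molted animals are harder to dissect, that loss would follow stage and look like release. I don't know its size, but spikes cannot see missing tissue, and CCAP need not track those particular bars.

I will keep the three groups, take the bars with a margin of tissue around the vein openings, and inspect every pair under the microscope before extraction. Only pairs with intact bars will count, with exclusions made on anatomy alone and reported by stage. From those I will calculate net depletion per pair, with a bootstrap interval. If I cannot confirm completeness after emergence, I will report the amounts recovered and give no release fraction.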